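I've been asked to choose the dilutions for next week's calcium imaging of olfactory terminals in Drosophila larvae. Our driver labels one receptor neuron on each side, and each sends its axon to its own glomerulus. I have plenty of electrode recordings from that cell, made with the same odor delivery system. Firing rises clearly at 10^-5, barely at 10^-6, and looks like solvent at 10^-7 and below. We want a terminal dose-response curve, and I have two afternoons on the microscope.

The obvious first move is to center the series on the range that drives spikes. Would that miss anything? It can when dozens of similarly tuned axons share a glomerulus, because imaging sums increments too small to see in individual recordings. But I have one axon per glomerulus. The pooling gain is √1 = 1, and the microscope adds noise of its own, so I have no reason to expect better detection. I'll run 10^-7 upward with solvent controls, as the recordings suggest, and spend the remaining time on repeats.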